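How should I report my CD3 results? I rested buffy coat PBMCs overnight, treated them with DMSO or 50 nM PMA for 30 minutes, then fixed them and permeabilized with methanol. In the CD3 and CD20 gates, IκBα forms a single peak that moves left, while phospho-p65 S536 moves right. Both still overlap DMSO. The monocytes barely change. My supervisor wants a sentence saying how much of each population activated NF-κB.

Most people would draw a threshold at the edge of the DMSO peak, count the cells beyond it, and attribute the remainder to leaving out ionomycin. That undercounts the response. Ionomycin matters for full T cell activation and cytokine output, but PMA alone drives IκB kinase through protein kinase C. At your dose and time, expect essentially all T and B cells to respond. A peak that moves as a unit can still overlap its control.

1. Overlay each lineage on the same donor's DMSO sample.
2. Confirm that IκBα falls while phospho-p65 rises.
3. Look for a distinct subset left at the vehicle position. If it is large, check your PMA stock, the 37°C incubation and fixation.
4. Otherwise, report a population-wide shift and give each marker's change in median fluorescence.

Your flat monocytes are also expected. Verify that they respond to 30 minutes of ultrapure LPS at 100 ng/mL.

These patterns have been checked in few donors, so repeat with others. They don't establish that ionomycin adds nothing or that monocytes never respond to PMA.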